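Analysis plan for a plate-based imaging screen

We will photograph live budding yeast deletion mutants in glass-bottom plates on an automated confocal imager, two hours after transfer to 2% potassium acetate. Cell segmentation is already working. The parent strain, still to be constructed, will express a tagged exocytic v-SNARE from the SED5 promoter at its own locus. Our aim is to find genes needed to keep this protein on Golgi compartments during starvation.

The readout will be GFP-Snc2, which stays bright on the remodeled trans-Golgi network. At this expression level, GFP-Snc1 turns diffuse in almost all starved cells, so even control wells would look defective. Drs2-3xmCherry will define the compartment because it spans the membrane, whereas starvation can release peripheral markers. For each well, we will score the fraction of cells with foci in each channel before calculating overlap. Because the supporting evidence comes from one strain background, we will first compare both paralogs and confirm Snc2 overlap with Drs2 in our parent strain.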